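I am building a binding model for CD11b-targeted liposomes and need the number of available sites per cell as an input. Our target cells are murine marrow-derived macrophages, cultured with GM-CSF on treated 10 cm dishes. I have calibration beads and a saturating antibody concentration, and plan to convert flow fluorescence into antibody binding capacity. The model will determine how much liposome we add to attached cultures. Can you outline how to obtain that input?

Your liposomes will meet attached cells, so the count must survive detachment. Incubating these tenacious macrophages in warm Accutase reduces detectable CD11b. Beads cannot correct for that, and the underestimate would pass straight into your dosing model.

Wash the monolayer with PBS containing no calcium or magnesium. Allow 4 mL of Accutase exactly ten minutes, with both reagent and dish at room temperature. Many cells will stay put, but resist giving them heat or extra time. Draw off the freed cells into cold medium with 10% serum, recover the others by gentle scraping in cold PBS, and combine them. Centrifuge for ten minutes at 300 × g, wash, and label with your antibody and a dead-cell stain.

Preservation under these conditions is not extensively documented, so verify it with your clone. Scrape replicate dishes after 15 minutes of EDTA on ice, then divide the Accutase signal by the EDTA signal in equivalent live gates. Should that fall short of one beyond replicate variability, reduce the digestion time or use EDTA. Check viability and subset composition before accepting either count, since enzyme-free recovery can lose cells selectively.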